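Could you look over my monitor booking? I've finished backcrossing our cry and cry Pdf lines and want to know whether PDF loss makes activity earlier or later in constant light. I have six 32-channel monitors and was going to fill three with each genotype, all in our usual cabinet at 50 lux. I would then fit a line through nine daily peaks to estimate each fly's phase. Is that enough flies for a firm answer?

You have enough flies, but divide them among three light levels. At 50 lux alone, you might measure a convincing delay that becomes an equally large advance under bright lamps. The phase of cry Pdf flies can swing by something like half a day between dim and bright conditions, whereas cry flies typically stay within about an hour.

First, assign one monitor per genotype to each of roughly 30, 300 and 1,000 lux. Take readings where the tubes sit, and give all six the same entrainment and temperature. Write down the lamp model and measure irradiance if possible, since equal lux from different lamps need not look equal to a fly.

Second, drop the line through nine peaks. The double mutants lose their rhythm after four or five cycles, so the later points would be largely noise. Record all nine days, but use the maximum of a cosine fitted to day two for each individual.

Third, summarize period and rhythmicity by monitor. More than half the mutants may count as arrhythmic from day three onward. Their cycle is also around two hours shorter, so an early estimate still includes drift.

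Fourth, obtain circular means and calculate ((mutant − control + 12) mod 24) − 12 for each pair of monitors. Resample individuals and recalculate to get confidence intervals on how that gap changes with brightness. A change close to twelve hours could go in either direction, so fill it in with intermediate levels.

Fifth, book a second complete run. Phases can move by two or three hours between runs, and evidence across genetic backgrounds is thin, so your lines need their own check. Conclude simply "earlier" or "later" only if the sign is consistent at all levels.

That answer will describe locomotion. Before extending it to the clock, stain for PER and assess its cycling amplitude and nuclear versus cytoplasmic distribution in the CRY-positive dorsal lateral neurons and the fifth small ventral lateral neuron.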